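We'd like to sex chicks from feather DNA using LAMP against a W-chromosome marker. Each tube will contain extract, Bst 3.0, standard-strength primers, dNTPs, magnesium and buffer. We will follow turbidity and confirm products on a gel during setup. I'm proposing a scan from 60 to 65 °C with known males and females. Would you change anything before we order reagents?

Your plan is sound. Dropping to 46–48 °C with less primer matters when Bst 3.0 shares a pot with the reporter-cutting nuclease SfaTnpB, where hot, full-strength reactions amplify without signalling. Your tubes contain no nuclease, and amplification itself produces the turbidity and the ladder.

Run your 60–65 °C scan with known females, known males and water blanks. Keep the primers at standard strength, and choose the temperature at which female samples turn cloudy soonest and most consistently while males and blanks stay clear.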